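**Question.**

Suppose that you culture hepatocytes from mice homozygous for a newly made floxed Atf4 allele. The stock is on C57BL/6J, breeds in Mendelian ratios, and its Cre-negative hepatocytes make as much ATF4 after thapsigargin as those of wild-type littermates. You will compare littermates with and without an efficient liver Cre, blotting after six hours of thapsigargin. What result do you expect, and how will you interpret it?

**Model answer.** Both groups carry an insertion, so the baseline is itself modified. If a modification imitates the treatment, part of the effect is spent before the experiment begins. The Atf4 allele MGI:4360510 is a reported example. Its cassette damages the first splice donor, leaving no inducible protein with or without Cre, which is why new alleles have their junctions sequenced and their expression tested.

That masking requires deficient controls. These controls match wild types in the relevant cells under the same stimulus, so the whole response is still there to be lost.

I therefore expect a strong ATF4 band without Cre and little or none with it. I would normalise for loading, compare the two littermate groups as usual, and attribute the loss to deletion.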